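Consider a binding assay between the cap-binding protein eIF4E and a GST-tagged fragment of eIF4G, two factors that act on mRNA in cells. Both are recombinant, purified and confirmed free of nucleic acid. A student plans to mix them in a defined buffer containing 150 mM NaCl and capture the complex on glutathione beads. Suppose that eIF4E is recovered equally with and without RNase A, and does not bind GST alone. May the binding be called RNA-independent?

It may. Resistance to RNase needs further examination in lysates, where mRNA-associated proteins arrive with their RNA. There a partner can survive digestion at 150 mM NaCl yet lose binding when digested at 450–600 mM, so high-salt digests and undigested controls should precede any claim of independence.

Here both preparations are free of nucleic acid, and there is no RNA to link the proteins. Digestion at higher salt would have nothing to uncover. The student should compare eIF4E recovered per unit of bait in the usual way and report the binding as RNA-independent.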